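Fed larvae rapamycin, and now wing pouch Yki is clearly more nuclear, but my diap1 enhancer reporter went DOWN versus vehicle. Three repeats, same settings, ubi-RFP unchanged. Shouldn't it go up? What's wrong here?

Probably nothing is wrong. In the wing pouch, inhibiting TOR can make Yki accumulate in nuclei while reducing its binding to target genes, so their expression falls. Nuclear Yki normally tracks activity, but here the two come apart, and phospho-S168 can fall just as misleadingly. The mechanism is unclear, so don't assume it holds outside the pouch. Three consistent repeats with steady ubi-RFP make an imaging artifact unlikely.

The main remaining caveat is that rapamycin reduces translation, and a long-lived RFP could hide that while your reporter drops. An in situ for endogenous diap1 and expanded, with a housekeeping control, is the quickest check. Lower target transcripts would support reduced Yki output, whereas unchanged transcripts would point to an effect on the reporter itself. Rapamycin also delays development, so compare larvae at the same stage rather than the same age.

To show that the effect is local, express Tor RNAi or TSC1 and TSC2 with hh-GAL4, using the anterior as an internal control. You should see more nuclear Yki and less reporter in the posterior pouch. Add fj-lacZ as a second reporter, since ex-lacZ can miss TOR inhibition at 25°C. If you need to test binding, Yki ChIP-qPCR at the diap1 enhancer should show reduced occupancy. Allow 150 to 200 discs per condition, with IgG, unrelated-locus and Yki-knockdown controls, since normal enrichment is only two- to threefold.

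For now, describe it as increased nuclear Yki with reduced reporter output, and rely on target transcription to judge Yki activity whenever TOR is altered.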